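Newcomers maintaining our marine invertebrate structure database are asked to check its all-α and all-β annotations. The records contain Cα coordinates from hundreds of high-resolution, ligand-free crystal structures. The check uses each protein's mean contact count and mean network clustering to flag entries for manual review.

These numbers arise from linking residues within a chosen radius. Near 5.5 Å, triangles form mainly in helices. At the customary 7–8.5 Å, sheets gain them too, which probably explains why the classes merge.

1. Scan 5.0–8.5 Å with chain links retained, because the radius governs separation.
2. Sample 5–6 Å finely, because the useful interval is narrow and disappears by 5.0 Å.
3. Select the radius by logistic regression on both means in training families, so that other families provide an independent test.
4. Flag disagreements only after that test succeeds, since a poor radius creates false alarms.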